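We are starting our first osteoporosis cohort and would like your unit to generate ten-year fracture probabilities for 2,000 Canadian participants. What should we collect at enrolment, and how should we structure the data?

Collect the inputs for Canadian FRAX, which covers ages 40 to 90: age, sex, measured height and weight, previous fragility fracture, parental hip fracture, current smoking, oral glucocorticoids (at least 5 mg prednisolone daily for over three months), rheumatoid arthritis, secondary osteoporosis, and alcohol (three or more units daily). Add femoral neck BMD in g/cm², scanner make and scan date.

Also record falls, diabetes, osteoporosis treatment, steroid dose, and each fracture's site, date, trauma level and whether it was clinically diagnosed. Get consent for health record linkage now.

FRAX ignores fracture site and number, so it can underestimate risk. Where all fractures predate the scan by over two years, I would multiply major fracture probability by 1.3 for clinical vertebral or multiple fragility fractures, and hip probability by 1.7 for multiple only. These factors are provisional, so keep unadjusted values too.

Use a CSV with one row per participant, a study ID, YYYY-MM-DD dates and a data dictionary. Code yes as 1 and no as 0, keeping unknown separate because FRAX treats it as no. Send 20 de-identified records first to catch formatting problems early.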